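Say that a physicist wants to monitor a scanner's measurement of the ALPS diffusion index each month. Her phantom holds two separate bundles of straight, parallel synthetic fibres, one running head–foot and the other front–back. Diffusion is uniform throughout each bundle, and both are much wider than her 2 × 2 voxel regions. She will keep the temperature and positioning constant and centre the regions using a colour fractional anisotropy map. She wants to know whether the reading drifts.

**1. When does placement on an ordinary colour map call for a second measurement?**

It does so in brains such as those of healthy older adults or people with early Parkinson's disease. There, voxels of the same hue can differ in their ratio of middle to smallest eigenvalue. Steering regions away from ratios above 1.8 lowers ALPS by approximately 0.1, possibly by avoiding hidden left–right fibres.

**2. Does that concern apply to this phantom?**

No. Each bundle has a single fibre direction and uniform diffusion, and the regions lie well inside it. Moving a region to other interior voxels would sample the same diffusivities, apart from noise. Whatever explains the difference in brains, there are no differing voxels to choose between here.

**3. How should she proceed?**

She should centre one region in the blue head–foot bundle, standing for projection fibres, and one in the green front–back bundle, standing for association fibres. With x left–right, she calculates (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc). She then plots this single, ordinary index against her baseline each month.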